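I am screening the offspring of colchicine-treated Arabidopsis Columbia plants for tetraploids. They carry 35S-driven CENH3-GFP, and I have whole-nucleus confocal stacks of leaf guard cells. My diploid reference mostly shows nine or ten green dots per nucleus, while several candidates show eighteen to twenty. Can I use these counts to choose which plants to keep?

**Best answer:** Yes, keep those candidates as likely tetraploids. A false green dot is a concern in meiocytes, tetrads and young microspores, whose autofluorescence mimics a centromere. That is why spore counts wait until the late uninucleate stage. You imaged leaf guard cells, so that staging rule does not apply.

Count several nuclei per plant as usual and compare them with your diploid, expecting about ten dots for diploids and twenty for tetraploids. Overlapping centromeres will lower some counts. Labs have had mixed results with dot counting, so verify one candidate with a chromosome spread.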